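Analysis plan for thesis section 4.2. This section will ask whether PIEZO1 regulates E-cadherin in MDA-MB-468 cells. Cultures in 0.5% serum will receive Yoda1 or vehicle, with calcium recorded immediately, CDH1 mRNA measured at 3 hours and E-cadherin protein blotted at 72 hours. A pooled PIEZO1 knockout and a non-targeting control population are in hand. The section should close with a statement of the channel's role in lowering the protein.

Early and late responses to Yoda1 need not disappear together. In pooled knockouts of this line in low serum, the calcium rise is abolished, yet the fall in E-cadherin protein is only partly reversed. The transcript is no substitute either, since Yoda1 raises CDH1 mRNA at 3 hours.

The primary analysis will therefore use the 72-hour blot. Both populations will be treated in parallel at the working dose, and the Yoda1-versus-vehicle change will be calculated within each. Only the amount by which that change shrinks in the knockout will be credited to PIEZO1. No outcome is presumed, because laboratories differ and slow effects are often lost with the channel.

Any remaining decrease might reflect surviving PIEZO1 or another target, and will be reported without an assigned cause. Should the thesis need to pursue it, the first thing to try will be validated null clones, checking whether the protein still falls.

The closing statement will describe the decrease as abolished, partly reversed or unchanged, according to the protein data.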